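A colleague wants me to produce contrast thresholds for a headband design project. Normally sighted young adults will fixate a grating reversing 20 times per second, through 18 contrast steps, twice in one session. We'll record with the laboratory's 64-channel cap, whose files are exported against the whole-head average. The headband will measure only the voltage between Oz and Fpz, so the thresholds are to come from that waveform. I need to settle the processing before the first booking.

The response to these gratings is concentrated at Oz, and how clearly a single channel shows it depends on what that channel is measured against. If I were picking the best electrode from the full cap, I'd reference to the mean of O1, O2, Oz, POz and Iz. In this population that gives larger z-scores and closer within-session thresholds than the whole-head average.

My signal, though, is fixed as Oz minus Fpz. Whatever reference R I apply, (Oz − R) − (Fpz − R) is still Oz − Fpz. The occipital cluster would give me identical samples and therefore identical thresholds. And if I used cluster-referenced Oz alone, I would no longer be describing the voltage the headband measures. The export is fine as it stands.

That leaves these steps.

1. I'll repair bad channels as usual and retain the whole-head average.

2. I'll subtract Fpz from Oz sample by sample. This has to precede any amplitude calculation, since it is in the waveforms that the reference cancels.

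3. Within each repeat, I'll average the one-second epochs belonging to each contrast step in the time domain, then take the Fourier amplitude at 20 Hz.

4. I'll estimate noise from six bins on either side, 13–18 and 22–27 Hz, leaving out 19 and 21 Hz. Then z is the 20 Hz amplitude less the noise mean, all divided by the noise standard deviation.

5. With only one waveform, I have no electrode to select. I'll follow its z-scores from the highest contrast downward and set the threshold at the last nonsignificant step that follows at least three values above 2.33 among the four steps just before it.

I'll run this on the ordinary exported files and send my colleague both Oz-minus-Fpz thresholds for every volunteer.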